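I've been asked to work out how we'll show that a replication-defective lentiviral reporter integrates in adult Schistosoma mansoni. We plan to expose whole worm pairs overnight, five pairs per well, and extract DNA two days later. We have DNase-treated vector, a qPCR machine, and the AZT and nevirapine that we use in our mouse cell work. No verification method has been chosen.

It would be easy to borrow the mouse cell routine and look for a drop with drug. But that carries a pharmacological test from exposed cells into an animal with its own surface barrier and transporters. If too little active compound reaches the enzyme, the signal persists whether or not it's genuine.

In intact schistosomula, both drugs can leave provirus readings undiminished although sequencing supports integration. Poor entry or efflux is only a proposed explanation. For adults I have just a suspicion, but equal readings could lead me to abandon a method that works.

So I'll choose evidence that needs no drug delivery. One group gets active vector, and another the same dose after two hours at 65°C. At 48 hours, the second should show almost no early or late cDNA. Next I'll sequence junctions, keeping reads with the vector end and 30 or more uniquely mapped host bases at mapping quality 30. I'll list separately those where the long terminal repeat's final CA directly meets worm DNA. An exploratory drug arm, with the same stocks checked on mouse cells, can test whether adults are sensitive, but the heated control and junctions will decide whether we claim integration.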